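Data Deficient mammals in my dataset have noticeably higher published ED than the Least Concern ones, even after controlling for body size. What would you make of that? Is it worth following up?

It's worth a day or two of checking, but my first bet is an artefact of how the scores were made. Data Deficient species often lack DNA, so they are placed in the tree by taxonomy or given a score imputed from relatives. Unresolved polytomies inflate ED, and random placement can give a recently split species too long a branch. Check the imputation method too: genus or family means tend to run high, whereas sharing out relatives' ED, as older mammal EDGE lists did, tends to run low and wouldn't explain your gap. These biases may not hold in every group.

The quickest test is to find which species had sequence data in the source tree and repeat the comparison on those alone. If the gap disappears, and unsequenced Least Concern species also score high, imputation or placement is the likely cause. Ideally, check by recalculating median ED across 100 or so complete dated trees, then plot published against new scores, coloured by method.

Next comes taxonomic and geographic clustering, since a few old, poorly studied tropical groups could produce the whole pattern. Model log ED with family and realm alongside body mass, drop each order in turn, and compare medians in case a few extreme species are responsible. Add range size and description year to see whether the status itself explains anything.

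If the gap holds among sequenced species within families, it may well be real, as old relicts can be both rare and hard to survey. I'd then write it up and list the most distinct species as survey priorities. If too few are sequenced to tell, repeat it with an independent tree and report it as provisional.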